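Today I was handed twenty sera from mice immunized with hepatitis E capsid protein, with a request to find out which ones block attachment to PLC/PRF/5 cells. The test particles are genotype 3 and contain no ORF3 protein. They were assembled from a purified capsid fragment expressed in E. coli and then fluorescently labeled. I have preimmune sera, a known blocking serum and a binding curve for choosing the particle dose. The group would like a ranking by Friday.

Can antibodies reach these capsids? The absence of ORF3 would not settle that for virus released by PLC/PRF/5 cells, which wrap even the null mutant in membrane. Such stocks need deoxycholate and ultrafiltration, or positive sera look negative.

My particles, though, were assembled from purified protein and never budded through a membrane. The PLC/PRF/5 cells only supply a surface to bind. With nothing to strip, I will preincubate the particles with serum dilutions as usual, include both controls, and rank the sera by the dilution that halves attachment.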